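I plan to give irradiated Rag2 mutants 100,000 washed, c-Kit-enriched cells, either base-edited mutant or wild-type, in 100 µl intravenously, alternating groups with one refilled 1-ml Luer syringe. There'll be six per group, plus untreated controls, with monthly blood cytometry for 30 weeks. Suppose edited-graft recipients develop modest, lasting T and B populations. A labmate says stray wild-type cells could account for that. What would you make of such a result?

Let's follow the cells from tube to blood. Washing and enrichment should introduce no wild-type cells if we keep the preparations separate. Then we reach the syringe. With the plunger fully down, a standard Luer tip and needle hub still hold roughly 50 to 100 µl, which is comparable to our entire dose.

Suppose 70 µl of wild-type suspension stays behind and we draw up 100 µl of edited cells. Once mixed, the next injection is about 40% wild-type, or roughly 40,000 cells. Drawing a larger volume or changing the needle reduces that, but we could still transfer thousands. Because we alternate groups, nearly every edited recipient is exposed, and we may contaminate the stock tube too.

Now we ask how many it would take. Unedited Rag2-deficient cells stall at receptor rearrangement, so competent cells have the later thymic and B-cell stages to themselves, and their progeny expand in an empty periphery. Even a percent or so of wild-type marrow can give visible lymphocyte populations. Thousands of c-Kit-enriched cells can include long-term stem cells, and mature lymphocytes are long-lived, so persistence for 30 weeks does not exclude carryover.

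At the cytometer, ordinary T and B markers look the same whichever source produced the cells. Our untreated controls test for spontaneous leakiness, but they never receive the syringe's contents.

So our labmate is right, and we could get this result even if editing did nothing. We should use a fresh syringe and needle for each mouse and add recipients of mock-edited mutant cells. If the mice have already been injected, we can sort their T and B cells and look for something that distinguishes the donors, such as a congenic marker or a silent bystander edit. Finding the corrected base alone will not settle it if it is identical to wild type.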